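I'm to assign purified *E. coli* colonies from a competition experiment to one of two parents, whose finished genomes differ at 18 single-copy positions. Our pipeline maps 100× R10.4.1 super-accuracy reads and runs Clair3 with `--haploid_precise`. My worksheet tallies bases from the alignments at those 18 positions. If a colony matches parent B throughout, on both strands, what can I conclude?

Nanopore read errors are the obvious worry, but they won't mimic one parent at 18 sites on both strands at this depth.

There is an all-or-nothing filter in the pipeline, though, and such filters lose true cases that look odd. This one discards real SNPs that Clair3 mislabels as heterozygous. If Clair3 chose my sites, a SNP dropped in every carrier would escape the tally, and I'd need candidates from a second caller, since admitting all heterozygous calls does more harm than good.

But my positions come from the parents' genomes, and my bases come straight from the alignments. Neither passes through Clair3's filter. I'll use the worksheet as it stands and assign that colony to parent B.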